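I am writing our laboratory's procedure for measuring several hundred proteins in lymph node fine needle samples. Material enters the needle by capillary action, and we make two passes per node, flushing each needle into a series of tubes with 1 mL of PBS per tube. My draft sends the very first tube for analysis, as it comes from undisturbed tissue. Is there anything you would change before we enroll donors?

Send the first flush of pass two instead, without pooling it with the weaker later flushes. With only microliters in a needle, collecting too little can matter more than collecting some blood, and the second pass tends to recover more protein, more consistently. Note any redness but keep the sample. To assess carryover, flush a matching needle of the donor's finger-prick blood with 1 mL of PBS, process it alike, and count proteins detected only in the aspirate. This default has little evidence behind it, so pilot both passes if possible.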